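Read "saturating repressor" quickly, and you might take a T7 promoter in E. coli to be silent. It keeps expressing, possibly because polymerase slips in after replication, before the repressor returns. The more polymerase you supply, the greater the leak.

Now take an uninduced plasmid whose products import benzoate and couple it to coenzyme A. It can be impossible to clone, probably because stray expression and traces of substrate exhaust that cofactor. In both cases, a little leftover activity is enlarged by its surroundings.

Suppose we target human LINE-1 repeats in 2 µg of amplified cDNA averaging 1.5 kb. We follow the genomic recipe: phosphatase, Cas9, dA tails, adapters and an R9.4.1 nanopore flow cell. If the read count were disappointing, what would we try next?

Our off switch is the phosphatase, the multitude of short molecules supplies the pressure, and the pores are our limited cofactor. Unwanted ends probably still accept adapters through their 3′ hydroxyls. Over half the pores show adapter, and we might wrongly blame our guides.

Dephosphorylation is insufficient for cDNA, and extra phosphatase cannot remove a hydroxyl. So remake the library, starting with 20 U terminal transferase and 0.1 mM ddGTP, with cobalt, for two hours at 37 °C. That all but abolishes the adapter state. Inactivate, purify and resume the recipe, adding a thermolabile protease digestion and heat inactivation after cutting. This frees the ends that Cas9 covers and roughly quadruples yield.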